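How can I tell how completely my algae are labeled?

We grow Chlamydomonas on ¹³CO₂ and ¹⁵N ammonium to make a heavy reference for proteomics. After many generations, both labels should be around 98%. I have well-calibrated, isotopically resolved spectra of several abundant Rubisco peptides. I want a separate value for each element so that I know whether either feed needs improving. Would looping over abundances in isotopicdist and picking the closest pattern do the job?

Each peak below the fully labeled one comes from molecules retaining some ¹²C or ¹⁴N. Those substitutions differ by just 6.3 mDa, so exact peak positions reveal which feed falls short. With only its abundances altered, isotopicdist can shift heavily labeled peptide peaks by 5 ppm or more and obscure that information. Use a direct centroid calculator such as js-emass.

Evidence on the error is sparse, so verify your own output. Adding 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass should reproduce a 100% simulation comfortably within 1 ppm. Also check the mean mass at 98% against the sum of abundance-weighted atomic masses.

Now run your loop on large, intense peptides, finishing with increments of 0.1 percentage point. Set both pattern maxima to 100, match within 1 ppm, and score unmatched predictions against zero. Choose the lowest root-mean-square intensity difference, provided it forms a tight well below about 10 inside the grid. Looser matching lets carbon and nitrogen compensate for each other. An excess low-mass tail suggests unevenly labeled material and calls for a range.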